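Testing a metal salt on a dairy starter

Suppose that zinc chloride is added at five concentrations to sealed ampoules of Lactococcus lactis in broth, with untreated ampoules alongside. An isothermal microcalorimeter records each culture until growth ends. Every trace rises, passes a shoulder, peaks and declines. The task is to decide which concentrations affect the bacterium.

The customary score, early exponential growth rate, misses later phases and can stay constant when maximal rate and nutrient affinity change in opposite directions. Instead, plot heat flow P against cumulative heat H, and divide the curve at its peaks and shoulders into metabolic phases. Fit each with P = r0·H·(H0 − H)/(H0 − H + Hf), where r0 is maximal rate, H0 is heat at nutrient exhaustion, and larger Hf means lower apparent affinity. Compare both r0 and Hf with the control in every phase before calling any concentration harmless.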